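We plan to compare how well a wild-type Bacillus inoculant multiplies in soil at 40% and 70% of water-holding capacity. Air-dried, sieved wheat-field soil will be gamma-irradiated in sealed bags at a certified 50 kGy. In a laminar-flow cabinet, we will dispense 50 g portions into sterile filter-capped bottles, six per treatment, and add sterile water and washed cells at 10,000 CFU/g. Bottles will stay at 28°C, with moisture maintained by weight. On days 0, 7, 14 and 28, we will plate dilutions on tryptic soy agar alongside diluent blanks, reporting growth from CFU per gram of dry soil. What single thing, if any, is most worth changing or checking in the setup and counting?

Your comparison depends on the colonies being descendants of the inoculum, and on their being counted equivalently at both moistures. Reporting per gram of dry soil removes the effect of water on sample mass, and watering by weight handles evaporation. Poorer aeration at 70% is part of the treatment. Irradiation releases nutrients from killed organisms, but both groups receive the same soil, so this only limits extrapolation to the field. Sporulation could differ, but spores generally germinate on tryptic soy agar and will contribute to the total.

The origin of the colonies is less secure. A dose of 50 kGy often sterilizes soil, but the certificate establishes the dose delivered, without showing that nothing survived. Soil starts with an enormous population, including spores and radiation-resistant cells, and killing is less efficient when it is dry. The cabinet and filter caps cannot remove organisms already present, and your diluent blanks never touch the soil.

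A few survivors would be negligible beside 10,000 CFU/g on day 0, and the inoculant might keep them suppressed. However, they would have four weeks in warm, moist, nutrient-rich soil, and one cell in a 50 g bottle needs only about 26 doublings to reach a million per gram. Tryptic soy agar would support many of them, and native Bacillus colonies could resemble yours. Because their growth would also depend on moisture, they could create or obscure the difference you want to measure. Plating the soil only at the start could easily miss such rare or injured cells.

The risk worth addressing is therefore that regrowing survivors get counted as inoculant. Add uninoculated bottles of the same irradiated soil, about three at each moisture, and water, incubate and plate them alongside the others through day 28, including the lowest dilution. If their counts stay absent or negligible, you can reasonably attribute the growth to your strain.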